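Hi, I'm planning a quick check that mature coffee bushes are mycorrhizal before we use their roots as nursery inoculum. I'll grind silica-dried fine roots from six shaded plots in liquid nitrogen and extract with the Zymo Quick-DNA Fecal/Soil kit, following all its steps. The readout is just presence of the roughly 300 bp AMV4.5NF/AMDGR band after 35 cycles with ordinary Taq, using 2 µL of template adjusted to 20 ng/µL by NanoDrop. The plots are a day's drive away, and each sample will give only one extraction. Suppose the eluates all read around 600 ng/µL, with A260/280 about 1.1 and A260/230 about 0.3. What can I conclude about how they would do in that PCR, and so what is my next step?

A reading of 600 ng/µL means an absorbance of 12 at 260 nm, and your ratios imply about 11 at 280 and 40 at 230. Much of that signal cannot be DNA. Oxidised root phenolics could contribute, as could binding salts or material from the kit's final inhibitor filter. These differ greatly in their effects on Taq, so the spectrum cannot tell you that the PCR will fail.

What matters is how much reaches the reaction. Adjusting to 20 ng/µL dilutes the eluate thirtyfold, and putting 2 µL into an assumed 25 µL reaction makes that nearly four hundredfold. Salt carryover should be harmless by then. Phenolics can inhibit at low concentrations and remain a risk, but the kit's removal step and this dilution both work in your favour.

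The opposite worry is diluting away the target because the concentration is inflated. Suppose only 10 ng/µL is really DNA. Each reaction then receives about 0.7 ng, and if one percent is mycorrhizal, that is roughly 7 pg, or dozens of fungal genomes with several ribosomal copies each. A few hundred targets should give a visible band in 35 cycles, although lightly colonised roots would be marginal. Shearing from drying and grinding should scarcely affect a 300 bp product.

Further cleanup would lose some of your only extract to fix a problem you may not have. A trial uses just a microlitre or two of eluate and an afternoon, so neither repurifying nor driving back is justified yet. These primers can also amplify some other fungi, which makes a band supportive evidence of colonisation rather than proof.

Run the PCR as planned on thirtyfold dilutions, keeping the remaining eluates frozen. I think bands are more likely than not from well colonised roots, though the NanoDrop numbers give little assurance either way. Include a no-template control and a duplicate of each sample spiked with a little known positive DNA. A failed spike would indicate inhibition, while a band only in the spiked tube would indicate too little target.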